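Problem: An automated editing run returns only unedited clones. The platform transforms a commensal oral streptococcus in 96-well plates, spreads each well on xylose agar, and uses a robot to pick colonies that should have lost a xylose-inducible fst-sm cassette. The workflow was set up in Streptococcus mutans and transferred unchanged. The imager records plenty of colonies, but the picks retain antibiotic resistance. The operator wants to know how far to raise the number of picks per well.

Colonies on inducer are enriched for edits only if the cassette stops growth in that strain at that locus, and success in a relative does not establish this. One repressor residue can change selection a thousandfold. XylR(A7S) and XylR(A7T) behave alike in S. mutans, yet only A7T selects usefully in S. gordonii. The reason is unknown and few strains have been examined. Your robot may be picking from an unselected population.

1. Sequence the repressor, promoter, ribosome binding site, and toxin gene in the stock actually loaded. Cassettes can acquire mutations during construction, and published figures apply only to the matching variant and host.
2. Choose candidates. Start with fst-sm and XylR(A7T) for S. mutans, S. sanguinis, or S. gordonii. In other species, run several variants side by side.
3. Check the host genome and plasmids for a matching antitoxin, which could neutralize the cassette.
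4. Insert each candidate at each intended locus. Before any replacement, have the liquid handler plate dilutions of several clones with and without 1% xylose. Calculate R as CFU/mL without xylose divided by CFU/mL with it.
5. Accept clones with R of at least 1,000 and normal uninduced growth. Poor growth suggests leaky toxicity, which favors suppressors.
6. If R is near one, change the variant. Also try a second locus. Selection there points to a site effect, while failure at both suggests a mismatch with the host.
7. Only now set the pick count. With replacement frequency f, the correct fraction is about p = f/(f + 1/R), and ln(0.05)/ln(1 − p) picks give a 95% chance of a hit. At f = 0.001, this means five picks for R = 1,000 but about 2,500 for R = 1.2.
8. Run no-DNA wells beside the replacements. Similar counts suggest that most colonies are background.
9. Confirm marker loss, sequence each edit, and use complementation to exclude secondary mutations as the cause of any phenotype.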